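Trypsinogen starts with a short acidic segment that is cut off to activate it. Swap that for another protease's cutting site, and both yield and activity fall, possibly because the segment also helps folding. I could easily blame a perfectly good site.

My other reading was on fly motor neurons. Prolonged silencing of one transmitter-release gene can drag its partners down too, perhaps through shared regulation, so the target gets credit for their work. In both cases, more changes than the experimenter meant to change.

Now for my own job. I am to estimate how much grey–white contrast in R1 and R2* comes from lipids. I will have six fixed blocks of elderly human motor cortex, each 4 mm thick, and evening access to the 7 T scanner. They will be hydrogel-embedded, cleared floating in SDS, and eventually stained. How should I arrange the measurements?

I too would be judging a component by what disappears with it. That only works if everything else stays put, since any other loss lands in the same subtraction. Lipid is my targeted gene, and the concentration of the remaining material is my partner gene. Cleared blocks can reach about three times their original volume, and PBS doesn't shrink them back. Dilution probably flattens the contrast further, so a featureless image would make me overrate lipids.

The fly remedy is to restore the partner. My equivalent is to restore size, which 47.5% 2,2′-thiodiethanol (TDE) happens to do. It is an imperfect rescue, because the solvent itself alters relaxation, so I need a vial of medium in every session.

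I will scan in PBS at baseline and after SDS washout. Then I will equilibrate in TDE until volume and rates settle, confirm that grey and white volumes are near baseline, and scan before staining, since some contrast may return. For each rate I will report the fraction of contrast lost in both media, calling neither a pure lipid fraction.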